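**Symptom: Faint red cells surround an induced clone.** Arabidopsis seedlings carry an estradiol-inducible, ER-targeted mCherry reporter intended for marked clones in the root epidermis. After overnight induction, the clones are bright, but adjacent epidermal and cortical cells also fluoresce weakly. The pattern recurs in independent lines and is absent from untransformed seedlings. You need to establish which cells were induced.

**Likely cause:** Some mCherry may have missed the ER and spread through plasmodesmata. Lines sharing the construct can share this halo, so reproducibility does not establish induction.

**Action:** Expose for the faint cells and take thin, high-magnification sections through their nuclei. Score cells as induced only if they show an ER network and a ring around a dark nucleus, allowing for inherited protein. Nuclear and cytoplasmic signal fading away from the clone indicates probable movement, although weak expression remains possible. No intensity cutoff is established, so confirm the boundary with ER-targeted CFP at comparable sensitivity.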